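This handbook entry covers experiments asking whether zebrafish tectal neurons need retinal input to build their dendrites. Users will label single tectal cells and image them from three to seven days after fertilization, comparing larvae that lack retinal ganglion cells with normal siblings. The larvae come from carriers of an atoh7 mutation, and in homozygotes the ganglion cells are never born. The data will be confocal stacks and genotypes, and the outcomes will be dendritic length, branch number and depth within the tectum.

Use the ordinary comparison of mutants with siblings. When neurons are removed with a killing gene, their material can linger through the period under study. This happens in pupal fly T4 neurons expressing hid, and it is why such experiments need loss measured during development. Here the ganglion cells never form, so no retinal axons or remnants of them reach the tectum. A clearance time course is unnecessary.

1. Cross carriers and raise the offspring together. Siblings share their rearing conditions and much of their genetic background.
2. Label tectal neurons sparsely, using the same procedure for every larva. Isolated cells can be traced without confusing their branches with those of neighbours.
3. Image both groups at matching ages, in the same part of the tectum and with the same settings. Arbor shape varies with age and position.
4. Genotype each larva and confirm the expected absence of the optic nerve in mutants. One routine confirmation is enough, because this absence does not develop gradually through cell death.
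5. Record the general condition of the larvae and the overall structure of the tectum. Broad changes in the tissue affect how a dendritic difference should be interpreted.
6. Trace arbors from coded files and measure length, branch number and depth. Coding keeps expectations from influencing the tracing.
7. Compare genotypes with the larva as the unit of replication, and report effect sizes with confidence intervals. Several cells from one animal are not independent samples.

A difference shows that the feature is altered when the animal develops without ganglion cells, although it does not identify the signal involved. A feature that is unchanged, with a suitably narrow interval, can form without retinal input over the ages examined. Proceed with the sibling comparison and treat that input as absent from the start.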